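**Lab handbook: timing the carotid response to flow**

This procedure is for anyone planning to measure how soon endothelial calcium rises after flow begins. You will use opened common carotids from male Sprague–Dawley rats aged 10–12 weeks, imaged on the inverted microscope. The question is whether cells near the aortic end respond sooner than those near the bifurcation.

It is customary to use whichever pentobarbital is stocked and trust an acetylcholine check. However, Pentoject almost abolishes flow-evoked Ca²⁺ signalling in these arteries while the check still passes, leaving you little to time.

1. **Use approved CO₂ overdose.** It keeps the response normal, as does our alternative, Euthatal at 200 mg/kg intraperitoneally. Never substitute Pentoject, because its effect survives routine washing.
2. Make fresh MOPS saline, pH 7.4, with 2 mM pyruvate. Leaving pyruvate out reduces peaks by roughly a quarter.
3. Pin the artery open to expose the endothelium, and load with 5 µM Cal-520/AM, 0.02% Pluronic F-127 and 0.35% DMSO for 30 minutes at 37 °C.
4. Wash off excess dye and let the tissue settle for 30 minutes at room temperature.
5. Mount face down on 200 µm spacers in the 1.5 cm wide chamber, so that shear is consistent.
6. Capture onset at 10 Hz with flow at 1.5 ml/min, repeating after 20 minutes.
7. Add 100 nM acetylcholine to check viability, and measure delays in arteries that respond to both stimuli.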